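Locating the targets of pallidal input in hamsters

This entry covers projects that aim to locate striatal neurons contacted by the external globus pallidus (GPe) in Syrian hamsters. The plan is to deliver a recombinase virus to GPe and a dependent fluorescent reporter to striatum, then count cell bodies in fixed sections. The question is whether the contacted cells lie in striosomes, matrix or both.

In male rats, AAV1-Flpo labels almost solely matrix neurons, resembling GPe boutons despite the heavy reverse projection. Laboratories disagree on such tracing, so validate it in hamsters. These steps have not been benchmarked against alternatives.

1. In separate animals, inject an anterograde tracer or 5% FluoroGold at your GPe coordinates, allowing FluoroGold at least four days. Stop if the distributions match, because counting could then conceal heavy retrograde labeling.
2. Inject AAV1-Flpo at 7 × 10^12 vg/mL, the titer at which the rat pattern is known. Deliver the reporter one week later and allow more than two weeks for expression.
3. Stain mu-opioid receptors to outline striosomes. Count equal areas of striosome and adjacent matrix, because matrix dominates raw totals.
4. Run controls without Flpo, adding a constitutive reporter of another color in the dependent reporter's capsid, to expose leak and regional bias.
5. Change methods if controls fail, labeling follows FluoroGold, or a few retrograde cells could create your result. Otherwise, since a bouton match leaves the route unresolved, record the cells as putative recipients and continue.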